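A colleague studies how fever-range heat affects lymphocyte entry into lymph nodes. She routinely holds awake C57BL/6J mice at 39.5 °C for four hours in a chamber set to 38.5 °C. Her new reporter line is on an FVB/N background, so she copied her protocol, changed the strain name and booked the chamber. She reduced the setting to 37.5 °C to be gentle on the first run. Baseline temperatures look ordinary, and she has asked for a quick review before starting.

The starting temperature needs to change. Strains can require chamber settings about 5 °C apart, so a one-degree reduction offers little protection. C58/J, for example, needs only about 33.5 °C and passes 40 °C at the C57BL/6J setting. It also rests cooler than C57BL/6J, which is why her ordinary baselines are no reassurance. Her line's requirement is unknown, and she should approach it from below.

She should first agree the increments and stopping rules with her veterinarian, since they are precautionary. Two or three pilot mice need temperature transponders, implanted at least three days beforehand. With humidity around 30%, she should begin near 33.5 °C and take readings every five minutes until they settle, then no more than twenty minutes apart.

Only when the mice have levelled off short of the target should she add 0.5–1 °C. She should turn the chamber down if the warmest animal nears 40 °C, and take out and cool any that reaches 40.5 °C or appears distressed. Calculating the final setting from the first plateau is unreliable, because the difference between body and air may change as the air warms. A setting is ready when every mouse stays within 39–40 °C throughout the session.

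Heated mice and unheated controls should each receive 0.5 ml of saline at zero, two and four hours. To avoid rebound hypothermia, heating should end with twenty minutes each at 32 °C, 28 °C, 23 °C and room temperature. Any behavioural observations must wait until baseline temperature returns and the brief grooming bout ends.

She can then compare lymphocyte entry between lines at equal body temperature, reporting both settings. The reference values come from subcutaneous readings in young adult males in one laboratory, and deeper tissues may be warmer. She should repeat the pilot if the chamber, humidity, sex or age changes.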